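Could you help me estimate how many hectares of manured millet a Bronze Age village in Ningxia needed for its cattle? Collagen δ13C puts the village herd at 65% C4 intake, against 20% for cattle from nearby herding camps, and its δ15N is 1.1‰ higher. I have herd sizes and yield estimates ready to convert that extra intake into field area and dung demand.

A direct conversion could invent manured fields. Wild C4 herbs can exceed coexisting C3 herbs in δ15N by roughly 1–5‰ depending on species, with 2.3‰ a starting value for semi-arid northern China.

First subtract that offset times the intake difference: 1.1 − 2.3 × (0.65 − 0.20) leaves about 0.1‰. Propagate the uncertainty in offset, diets and herd means. Wild grazing will probably suffice, so present hectares only as a scenario unless crop remains support them.

Findings on this offset vary, so check it in local unmanured plants before modelling.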